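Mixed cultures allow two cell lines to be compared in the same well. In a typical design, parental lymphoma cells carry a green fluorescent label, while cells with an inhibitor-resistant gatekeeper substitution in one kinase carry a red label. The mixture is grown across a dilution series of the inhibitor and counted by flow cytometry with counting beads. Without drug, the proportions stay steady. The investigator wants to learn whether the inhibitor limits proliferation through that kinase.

Red cells are expected to take over if it does, yet their failure to do so cannot exclude the target. A half-active kinase may support normal fitness when a second kinase carries more of the load. A drug that also blocks this backup can leave red cells level or even deplete them.

Begin by comparing how well equal amounts of mutant and normal enzyme phosphorylate a separate substrate without drug. Choose the resistant allele nearest normal activity. If it remains weak, screen related and same-pathway kinases for inhibition, then add three titrations: a selective backup inhibitor, a backup-sparing target inhibitor that the mutant resists, and an unrelated drug.

Fit each color's absolute counts and compute R = EC50(red)/EC50(green), using independent clones and confidence intervals from replicate log ratios. Values above one for target inhibitors alone support on-target action. Values near one are inconclusive with a weak allele. Values below one for only the original and backup inhibitors suggest compensation, without proving the target.

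This interpretation rests on sparse pharmacological evidence. Test it by restoring full kinase activity, which should end the depletion.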